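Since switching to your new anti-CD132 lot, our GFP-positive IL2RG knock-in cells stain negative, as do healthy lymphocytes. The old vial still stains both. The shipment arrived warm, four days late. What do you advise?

The new vial is the likely culprit, most plausibly damaged in transit. Healthy lymphocytes should express CD132, and the old vial stains both samples, so this gives you no reason to doubt your knock-in. Stop using it and request a replacement shipped cold, ideally from another lot, quoting the lot number, delivery dates and your comparison plots.

Many antibodies survive a few warm days, so a faulty lot or a product mix-up is also possible. Check that the clone, fluorophore and concentration match the old vial, since CD132 is fairly dim and a weaker conjugate or lower dose can lose it.

For a quick diagnosis, put each vial on antibody capture beads. Dim beads with the new one point to damaged dye or too little antibody. Bright beads with negative cells point to lost binding or the wrong antibody. If only the concentration differs, titrate on healthy lymphocytes, but don't hold up the replacement for these tests.

Meanwhile, save the old vial for essential samples, keeping it dark at 4°C, and reserve enough to validate the replacement side by side. If it runs out, borrow the same clone or measure phospho-STAT5 after 15 minutes of IL-2 or IL-7, provided your cells carry the partner receptor chains. With unedited cells as a control, that also shows whether the restored receptor works.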